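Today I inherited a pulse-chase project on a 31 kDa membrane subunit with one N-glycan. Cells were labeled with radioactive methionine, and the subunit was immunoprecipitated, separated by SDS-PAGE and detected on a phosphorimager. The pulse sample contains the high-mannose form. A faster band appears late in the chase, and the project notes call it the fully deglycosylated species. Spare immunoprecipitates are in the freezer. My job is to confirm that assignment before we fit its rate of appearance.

I should digest the pulse sample separately with Endo H and PNGase F, then run the products in neighboring lanes with the late chase sample beside PNGase F. That gives me one-GlcNAc and zero-sugar versions of this very subunit.

It would be easy to skip Endo H on the grounds that 203 Da must be invisible. But that sugar can produce a visible offset in a small membrane protein, and the separation happens in the gel whether I detect it with antibodies or radioactivity. With only the PNGase F standard, I wouldn't know what a match excluded.

I need complete digests, similar counts per lane and a fine scan setting. This resolution is not well established across proteins, so I'll require a repeatable gap. If I get one, a chase band matching the lower standard supports the assignment, while a slightly higher one suggests residual sugar. Otherwise, I'll call it only the faster species.

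I'll also try PNGase F on the chase sample. A shift would confirm remaining glycan, although no shift would settle nothing.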